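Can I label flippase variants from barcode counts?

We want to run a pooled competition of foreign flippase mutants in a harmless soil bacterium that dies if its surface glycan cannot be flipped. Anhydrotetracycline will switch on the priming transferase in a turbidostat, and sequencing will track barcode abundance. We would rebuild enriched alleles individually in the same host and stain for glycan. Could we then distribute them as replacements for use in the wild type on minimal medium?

You need one more experiment first. Enrichment measures rescue while the priming transferase is artificially induced, and rebuilding alleles in that host repeats the condition. Deeper sequencing won't change that. With the pneumococcal flippase Cps23BJ, most variants confirmed under zinc-induced entry in serotype 2 cannot sustain cells whose entry enzyme is natively regulated. Your losses may differ, but a pooled format calls for the same retest.

Take a strain with the priming transferase under its own control and give it an inducible copy of the host flippase. With that copy switched on, put each allele you hope to distribute at the native flippase locus. Include the host gene and the unmutated foreign gene as controls. Spot a dilution series on your minimal medium, plus and minus inducer.

For anything that grows on the minus plate, delete the inducible copy, because leakage can mimic rescue, and check growth and glycan again. Distribute the alleles that pass as replacements, and annotate the others as rescuing only under your selection conditions.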